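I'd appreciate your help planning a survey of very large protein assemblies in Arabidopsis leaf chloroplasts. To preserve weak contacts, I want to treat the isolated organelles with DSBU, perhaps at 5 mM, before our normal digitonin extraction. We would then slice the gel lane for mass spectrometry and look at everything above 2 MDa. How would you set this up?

Change both dose and detergent. Digitonin recovers progressively less protein as DSBU rises, leaving no visible bands at 5 mM, although cross-linking after solubilization is free of this loss.

Give the chloroplasts 1 mM DSBU for 2 hours, then 1% SDS for 20 minutes, at room temperature. Use a large-pore gel, 0.1% SDS in the cathode buffer and no Coomassie. SDS's lead over mild detergents in protein and cross-links at 2–9 MDa awaits replication, so include a digitonin extract for comparison. Since ordinary complexes may merely be slowed, proceed with SDS but report apparent masses.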